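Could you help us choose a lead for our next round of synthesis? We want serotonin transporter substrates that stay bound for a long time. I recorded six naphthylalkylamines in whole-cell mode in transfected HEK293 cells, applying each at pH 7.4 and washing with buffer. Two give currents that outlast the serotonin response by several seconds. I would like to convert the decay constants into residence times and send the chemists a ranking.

Hold the ranking. Lipophilic amines enter cells uncharged, then leak out and reactivate the transporter, mimicking long residence. Record all six again, alongside serotonin, at external pH 5.5 and five to ten times Km. Rebinding can survive acidification, so switch straight into 100 µM cocaine, also at pH 5.5, within 100 ms and fit single exponentials.

Both leads may then match serotonin, leaving their off-rates unresolved and unrankable. Only persistent slowness supports slow release or a slow conformational step. Results vary between labs, so compare buffer and blocker in your own cells.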